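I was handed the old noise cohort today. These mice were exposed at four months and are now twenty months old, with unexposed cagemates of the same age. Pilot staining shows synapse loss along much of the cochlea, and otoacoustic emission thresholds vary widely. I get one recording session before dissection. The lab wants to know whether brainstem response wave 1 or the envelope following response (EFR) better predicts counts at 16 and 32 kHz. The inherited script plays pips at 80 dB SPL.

My first decision is the pip level, because it could determine the winner. I see why someone chose 80 with all this outer hair cell damage. Yet for broad loss, wave 1 at 60 dB SPL predicts better, by roughly half a synapse per inner hair cell, which about ties the best EFR. Running the script unchanged could give the EFR an artificial lead.

So I will record 60 first, then 70 and 80 if anesthesia allows. Faint responses get more sweeps before more volume. I can skip growth slopes, which should add nothing here.

For each level I will fit synapses = b0 + b1 × amplitude, optionally adding emission threshold. The EFR model needs that covariate. Its stimulus will be 70 dB SPL with full-depth, 1000 Hz rectangular modulation and a 25% duty cycle, scored as 20 log10 of the summed first five harmonic amplitudes.

I will compare root-mean-square errors by repeated ten-fold cross-validation grouped by mouse, choosing levels inside training folds. That also checks whether 60, supported in only one strain, suits ours.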